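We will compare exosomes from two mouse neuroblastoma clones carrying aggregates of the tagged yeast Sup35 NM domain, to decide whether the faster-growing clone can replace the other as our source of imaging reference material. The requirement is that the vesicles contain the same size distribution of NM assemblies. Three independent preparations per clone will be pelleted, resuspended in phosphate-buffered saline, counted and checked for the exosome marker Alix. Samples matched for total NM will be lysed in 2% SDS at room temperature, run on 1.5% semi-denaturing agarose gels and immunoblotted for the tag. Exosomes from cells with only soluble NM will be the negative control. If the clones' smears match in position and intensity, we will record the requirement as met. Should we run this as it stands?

The requirement concerns the sizes of NM assemblies as they exist inside vesicles, so the test must preserve any size differences that matter for imaging.

Several risks are already covered. Matching total NM removes loading as an explanation for smear intensity, three preparations reveal batch variation, and the soluble-NM control shows whether handling creates aggregates. Pelleting could bring down some free aggregates, which Alix would not reveal, but both clones are being assessed as the pelleted material that would be used.

The lysis step is more consequential. Sup35 NM amyloid cores survive 2% SDS at room temperature, which is why they form a smear on these gels. However, the detergent disrupts the weaker contacts that hold individual polymers in bundles and clusters, and strips away associated proteins. The smear therefore reports the lengths of the SDS-resistant polymers released from the assemblies.

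Suppose one clone packages separate short fibrils, while the other packages the same fibrils in clusters of ten. At equal total NM, their smears could match in both position and intensity. Under the microscope, one would give many dim objects and the other fewer, brighter and larger ones. Such a difference is not known to exist here, but separate clones can propagate different aggregate states, and neither vesicle counts, Alix nor the negative control would expose it. More replicates would only reproduce the same uninformative match.

The plan should therefore not be run as it stands, because matching smears would establish only similar SDS-resistant polymer sizes. The same preparations should also be opened with a mild non-ionic detergent and compared by sedimentation velocity on sucrose gradients without SDS, blotting the fractions and pellet for the tag. The requirement should be recorded as met only if those native profiles also agree within the variation between preparations.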